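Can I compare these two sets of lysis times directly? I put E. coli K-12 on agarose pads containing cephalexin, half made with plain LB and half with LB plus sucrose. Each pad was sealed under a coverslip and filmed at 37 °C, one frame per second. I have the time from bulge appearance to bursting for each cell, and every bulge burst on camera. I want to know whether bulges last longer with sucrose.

Best answer: Yes, compare them directly. These timings can mislead when cells are perfused, because even gentle flow can detach bulges, which stop growing and persist. In that case you would need a matched flow-only control and would score detachment as its own outcome. Both of your groups sat on sealed pads, so there was no flow to pull bulges off, and the plain LB pads are the right control. Plot both lifetime distributions, run a rank-based test, and report the difference in medians with a bootstrap interval.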